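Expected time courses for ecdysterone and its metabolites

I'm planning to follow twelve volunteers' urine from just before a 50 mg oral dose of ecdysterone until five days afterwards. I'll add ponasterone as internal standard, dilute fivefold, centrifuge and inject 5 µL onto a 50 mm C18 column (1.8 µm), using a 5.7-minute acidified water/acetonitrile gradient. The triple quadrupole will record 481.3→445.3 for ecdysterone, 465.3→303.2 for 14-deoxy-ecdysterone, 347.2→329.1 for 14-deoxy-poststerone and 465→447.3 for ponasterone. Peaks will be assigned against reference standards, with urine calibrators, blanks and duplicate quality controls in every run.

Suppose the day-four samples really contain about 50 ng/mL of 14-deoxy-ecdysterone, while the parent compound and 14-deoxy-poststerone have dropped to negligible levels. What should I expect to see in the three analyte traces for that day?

Consider what a molecule of 14-deoxy-ecdysterone goes through. It is reasonably stable in promptly frozen urine and polar enough to stay dissolved during dilution and centrifugation. It reaches the column at 10 ng/mL, or 50 pg per injection, normally comfortable for a triple quadrupole. Urine may suppress its ionisation, but complete loss is unlikely, and your urine calibrators largely account for this.

It does travel with an isomer, since ponasterone also gives a precursor at 465 and could contribute to its channel. However, ponasterone lacks the 25-hydroxyl and should elute distinctly later on C18. Only coelution would bias the result, and a blank containing internal standard will show that.

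In the source, either molecule might lose its side chain and give some signal at 347→329. Those fragments form after separation, so they appear at their precursor's retention time. Your reference standards should distinguish them from real 14-deoxy-poststerone.

You should therefore see a clear 465.3→303.2 peak at the 14-deoxy-ecdysterone retention time, reading about 50 ng/mL, and no quantifiable peak at the expected times for ecdysterone or 14-deoxy-poststerone. Any peaks elsewhere in those traces should not be assigned to these analytes.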